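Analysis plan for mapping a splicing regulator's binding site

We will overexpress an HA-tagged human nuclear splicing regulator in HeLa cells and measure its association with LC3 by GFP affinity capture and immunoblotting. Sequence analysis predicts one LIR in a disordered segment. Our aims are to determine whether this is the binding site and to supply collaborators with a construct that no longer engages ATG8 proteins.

The natural first attempt is to replace two core residues with alanine and look for a fainter band with LC3B. That cannot justify calling a construct deficient in ATG8 binding. For LMX1B overexpressed in human cells, the band does fade, but four of six paralogs still bind at close to wild-type levels and function is largely preserved. Its motif is atypical, so we will determine our regulator's pattern directly.

1. We will designate the aromatic residue 0 and build two mutants. One will carry alanines at 0 and +3. The other will lack the ten residues from −1 through +8, a change that weakens all six interactions in LMX1B.

2. We will coexpress wild type and each mutant with GFP alone or GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 or GABARAP-L2, giving 21 combinations.

3. We will blot captured material beside 5% inputs, probing for HA, GFP and p62. Recovery of p62 will show that the baits are working.

4. For each combination, we will divide captured HA signal by input HA signal and then by recovered bait. Paralogs that recover wild type clearly above the GFP control will count as partners. Mutant values will be expressed relative to wild type for each partner.

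5. We will repeat the panel with independent transfections and report each paralog separately, since an average could conceal a retained interaction.

6. A mutant will qualify only if its binding to every partner is reproducibly much lower.

7. We will compare abundance, nuclear localization and RNA binding with wild type. These checks can expose unrelated damage from the deletion, although passing them does not exclude all such damage.

If both mutants qualify, our collaborators will receive the alanine construct. If one qualifies, they will receive that one. If neither does, we will hold the shipment and map other candidate sites.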